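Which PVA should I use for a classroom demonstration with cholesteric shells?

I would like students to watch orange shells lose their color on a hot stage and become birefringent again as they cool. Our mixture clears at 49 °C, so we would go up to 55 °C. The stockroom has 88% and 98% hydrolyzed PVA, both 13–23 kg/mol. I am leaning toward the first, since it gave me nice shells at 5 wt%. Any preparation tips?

Take the 98% bottle and use it at 5 wt% for both aqueous phases, heating to 90–95 °C to dissolve it. Your demonstration returns from the isotropic state, which is when shells made with the more surface-active 88% grade tend to pop, within seconds. The 98% grade should keep them whole, with just a few focal conic domains on the thin side before clearing.

Rehearse with a drop and count survivors, because mixtures may differ. Give each class fresh shells, as repeated cycling is unproven.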